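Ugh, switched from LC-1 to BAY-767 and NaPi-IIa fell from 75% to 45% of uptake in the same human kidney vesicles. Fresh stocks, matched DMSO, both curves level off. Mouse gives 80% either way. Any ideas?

The 45% is the better estimate. Although labelled a NaPi-IIa inhibitor, LC-1 also blocks IIb and IIc. These carry almost no uptake in mouse kidney vesicles, so the drugs agree there. Your human uptake splits into roughly 45% IIa, 30% IIb/c (probably mostly IIc) and 25% non-SLC34 transport.

That split is approximate, as BAY-767 may only partly inhibit human IIa, or run out of solubility and give a false plateau. To check:

- Run each alone and both together at plateau concentrations. Expect about 75% combined, while more suggests incomplete block or partly different targets.
- Spin your top BAY-767 dilutions and measure what stays dissolved.
- If doubt remains, test both at your working concentrations on human IIa, IIb, IIc and PiT-2 expressed separately.

Keep running both in parallel, and report the BAY-767-sensitive fraction as NaPi-IIa and the LC-1-sensitive fraction as total SLC34.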